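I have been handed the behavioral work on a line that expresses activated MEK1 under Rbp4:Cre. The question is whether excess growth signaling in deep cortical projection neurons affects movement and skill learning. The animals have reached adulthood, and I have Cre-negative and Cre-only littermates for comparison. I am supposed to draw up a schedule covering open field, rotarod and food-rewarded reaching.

Where else is this driver active? It recombines in liver, and MEK1 activation makes that organ overgrow. Neither control group shares that problem. I will confirm hepatic recombination and compare liver weight relative to body weight in a few animals of testing age.

The biggest consequence is for feeding. I would normally ration chow to hold 90% of initial weight, but these mutants can fall ill and die on that regimen, and a heavy liver could hide wasting. The cause of death is unsettled, so any casualty gets a necropsy.

I will leave food available except for 2-4 hours before a single 5-minute daily session, controls included. Beforehand they need a week of sucrose pellets, two habituation days and two shaping days. I will try two hours first, extending it only if healthy mice barely reach. Poor condition at my daily check means ending fasts and getting veterinary advice.

If mutants cover less ground, I must allow that the cause is systemic. A normal rotarod would not settle it, because liver disease can lower activity while sparing motor learning.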